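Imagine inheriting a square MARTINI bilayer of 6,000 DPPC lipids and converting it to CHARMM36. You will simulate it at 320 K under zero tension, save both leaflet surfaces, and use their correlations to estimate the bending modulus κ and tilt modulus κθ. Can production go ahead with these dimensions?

A hasty verdict would reject this box merely for coming from MARTINI. DPPC's leaflet decoupling wavevector qd is indeed about 25% lower in CHARMM36, which leaves small boxes with too few modes under the fitting limit of 0.9qd, about 0.74 nm⁻¹. Whether that matters follows from geometry.

Each leaflet holds 3,000 lipids of area 0.63 nm², so the side L is about 43.5 nm. Waves must repeat across the boundaries, giving q = (2π/L)√(i² + j²) for integers i and j. The smallest is about 0.145 nm⁻¹, and the limit admits i² + j² up to about 26. That yields over a dozen distinct nonzero magnitudes, comfortably above the four needed for three parameters.

The usual analysis therefore applies. Transform the leaflet heights, average C(q) = Re⟨h₊(q)h₋(q)*⟩, and fit κ, κθ and qd below the limit using

L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴].

Assess precision with the customary refits over time blocks and cutoffs, allowing for long waves that can relax slowly. Go ahead with the 6,000 lipids.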